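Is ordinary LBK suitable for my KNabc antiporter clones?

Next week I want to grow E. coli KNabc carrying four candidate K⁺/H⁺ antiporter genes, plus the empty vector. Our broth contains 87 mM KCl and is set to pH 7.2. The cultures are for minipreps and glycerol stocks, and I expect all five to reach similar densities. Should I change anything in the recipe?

No, your recipe is fine. Added KCl causes trouble when you want a yes/no test of alkaline rescue, because it lets KNabc negative controls grow at pH 8.0. For that test you would leave it out.

Your cultures are at pH 7.2, and their job is to supply cells. You want every strain to grow, including the one with empty vector, and 87 mM KCl is suitable for routine growth from pH 7.0 to 7.5. Add the plasmid's antibiotic, grow them in your LBK, and harvest as usual.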